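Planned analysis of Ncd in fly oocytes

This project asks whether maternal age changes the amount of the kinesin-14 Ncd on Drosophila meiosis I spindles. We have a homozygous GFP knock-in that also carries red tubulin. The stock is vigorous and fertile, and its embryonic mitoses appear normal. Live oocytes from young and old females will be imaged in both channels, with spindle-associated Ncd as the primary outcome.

Before comparing ages, we will test the fusion in meiosis I itself. Tagged fission yeast motors can be partly defective there despite normal growth and spore production. Whether flies share this sensitivity is not established by that evidence, but fertility alone cannot show that spindles are normal.

We will score defects typical of ncd mutants, including frayed spindles and split poles, in knock-in and untagged females of each age with the same tubulin marker. Embryonic mitoses will provide the division comparison, with mounting conditions matched where possible.

About 20 oocytes per group will be filmed each minute through assembly and metaphase arrest, with activated oocytes supplying anaphase. Length, velocity, defect frequency and, where meaningful, duration will be compared within each phase. Finding no defects in n oocytes will only exclude rates above roughly 3/n.

The age comparison will use only phases matching untagged controls at both ages. Its outcome will be background-subtracted, integrated GFP divided by tubulin from sum projections, reported as fusion abundance. Affected phases will require another tag.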